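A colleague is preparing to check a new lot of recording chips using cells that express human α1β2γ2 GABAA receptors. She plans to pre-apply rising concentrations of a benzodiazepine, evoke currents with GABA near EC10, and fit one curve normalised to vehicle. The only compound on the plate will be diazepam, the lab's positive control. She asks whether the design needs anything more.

One curve is enough for this check. A second curve in 3000 nM flumazenil matters when a benzodiazepine looks inactive, because some with a 4′ halogen do little alone at these receptors yet inhibit the current when flumazenil is present. Her compound is diazepam, which clearly potentiates. Flumazenil simply brings that enhanced current back to baseline, and she is making no claim of inactivity. She should run the plate as planned and accept the chips if the recordings and the diazepam response meet the lab's usual criteria.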